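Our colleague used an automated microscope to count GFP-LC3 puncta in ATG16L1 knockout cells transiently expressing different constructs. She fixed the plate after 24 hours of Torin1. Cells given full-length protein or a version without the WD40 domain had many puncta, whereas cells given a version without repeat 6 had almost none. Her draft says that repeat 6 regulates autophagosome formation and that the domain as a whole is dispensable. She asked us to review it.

Most people would begin by imaging more wells at the same endpoint. That would tighten the error bars without supporting either claim. Deleting any repeat breaks the closed propeller and is expected to nearly abolish lipidation, and hence genuine puncta. Removing the entire domain is gentler, but a delay of several hours could be invisible by the next day. We recommend these steps.

1. Make stable lines with matched expression, keeping the knockout as a control. Confirm that the full-length rescue resembles parental cells, since overexpression can inhibit autophagy.
2. Image after 0, 1, 3, 6, 12 and 24 hours of Torin1. This is the most useful change to the plate layout, because early wells expose a lag and late wells separate slow from inactive constructs.
3. At each time, give paired wells bafilomycin or vehicle for a fixed interval. Subtract vehicle puncta per cell from bafilomycin puncta per cell. Confirm with loading-normalized LC3-II blots, because GFP-LC3 aggregates can resemble autophagosomes. Bafilomycin should not rescue a mutant that makes no LC3-II.
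4. Assess resting degradation separately. Label with azidohomoalanine for 18 hours, chase for two hours, and read the remaining signal after another 12. Compare untreated lines with one another, since scaling each to itself conceals a basal defect. The domain deletion may retain about as much label as the knockout.
5. Immunoprecipitate ATG16L1 before and after induction, and probe for FIP200, WIPI2 and ATG5. Weak FIP200 or WIPI2 binding with preserved ATG5 binding suggests faulty recruitment. A broken propeller can eliminate FIP200 binding even though the site is still there.

If the repeat 6 deletion remains the worse mutant, the draft should propose interference from the remnant, with the mechanism unproven. Support for this pattern comes from limited HeLa work, and results elsewhere on domain removal are mixed, so her conclusion must rest on her own time course and turnover data.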